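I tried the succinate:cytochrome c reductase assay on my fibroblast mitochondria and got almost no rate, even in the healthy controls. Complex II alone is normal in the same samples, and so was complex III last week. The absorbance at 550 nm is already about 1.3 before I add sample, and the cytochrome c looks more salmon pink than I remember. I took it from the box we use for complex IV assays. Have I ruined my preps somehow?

Your preps are very likely fine, and you have almost certainly picked up reduced cytochrome c. Complex IV assays use the reduced form, which is salmon pink, whereas this assay needs the oxidized form so that there is something left to reduce. At 50 µM in a 1 cm path, reduced cytochrome c reads about 1.4 at 550 nm and oxidized about 0.4, so your 1.3 fits well.

To confirm, add a few grains of dithionite to a spare cuvette of the mix. If it is already reduced, the absorbance will barely rise, while a little ferricyanide in a second cuvette will make it fall sharply.

For the repeat:

- Make fresh oxidized cytochrome c, ideally from the bottle you used for complex III last week.
- Preincubate about 10 to 20 µg of freeze-thawed mitochondria per mL for ten minutes at 37 °C in 20 mM potassium phosphate, pH 7.5, with 10 mM succinate and 0.3 mM KCN. Succinate activates complex II, and cyanide stops complex IV from reoxidizing your product.
- Start with 50 µM cytochrome c and follow the rise at 550 nm for three minutes, using 18.5 per mM per cm to calculate activity.
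- Run a parallel reaction with 10 mM malonate and subtract its rate.

Try one healthy control before thawing anything precious. If the starting absorbance is now right but the rate is still low, make fresh KCN, then check for detergent in the sample buffer. This assay relies on the membrane's own coenzyme Q linking the two complexes, so detergent can abolish it while both individual assays look normal. In that case, use a detergent-free aliquot.

It is worth labelling the tubes in that box as reduced, so the next person doesn't get caught.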